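"Too little light to matter" is the easy verdict on flashes used to monitor photosynthesis. Yet I read that more than one measurement an hour can inhibit Arabidopsis in bright cold, possibly by overloading electron transport. The evidence is thin.

Firmer is the case of fluorescent probes for the membrane lipid PI3P. They occupy the lipid that they label, and the cell's central recycling compartment disperses, even in dim cells. In both, a seemingly gentle measurement is an intervention.

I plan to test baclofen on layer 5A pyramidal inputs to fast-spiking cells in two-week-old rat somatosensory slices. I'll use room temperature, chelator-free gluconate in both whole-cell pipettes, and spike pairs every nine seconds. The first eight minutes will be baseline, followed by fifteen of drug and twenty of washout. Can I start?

I'm also treating contact with the working system as harmless, though mild exposures can shift function. Omitting chelator reassures me much as brief flashes or dim cells would, but I'm still dialysing the cell that releases transmitter.

For this particular connection, that appears to raise release probability: responses nearly double over 20–30 minutes, with fewer failures and a lower paired-pulse ratio. I would underestimate inhibition and might call the washout a rebound.

So I need 50-minute drug-free recordings first. Layer 2/3 controls won't do, because they don't drift. I'll swap the pyramidal cell in some pairs and the interneuron in others, expecting only the former to restart growth. Baclofen will go on after 30 minutes of presynaptic dialysis and a further 50–100 level sweeps.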